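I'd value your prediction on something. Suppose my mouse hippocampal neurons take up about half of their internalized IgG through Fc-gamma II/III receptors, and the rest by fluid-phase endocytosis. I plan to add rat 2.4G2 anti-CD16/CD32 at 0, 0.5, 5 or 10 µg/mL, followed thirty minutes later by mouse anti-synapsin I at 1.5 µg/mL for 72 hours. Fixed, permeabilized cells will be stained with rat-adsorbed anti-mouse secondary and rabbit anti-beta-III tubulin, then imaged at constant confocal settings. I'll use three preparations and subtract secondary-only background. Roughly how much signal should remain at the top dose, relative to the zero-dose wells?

I'd expect roughly half of the zero-dose signal to remain after background subtraction. The 2.4G2 should remove most of the receptor-mediated share and leave fluid-phase uptake running, since that depends on the concentration of anti-synapsin in the medium, which you haven't changed.

Is the top dose enough? At 10 µg/mL you have roughly 70 nM of a high-affinity blocker, with a head start, competing against about 10 nM of mouse IgG that binds these receptors weakly as a monomer. Left in the medium, it should keep them largely occupied over the 72 hours. Blocking 90% of that route would leave about 55% of the total.

I did wonder about the rat antibody being taken up and counted too, since there is nearly seven times as much of it. But your secondary is rat-adsorbed, so it should contribute little.

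Within the tubulin-positive neurons, then, I'd predict a decline that levels off around 50–60%, with 5 and 10 µg/mL looking much alike and 0.5 µg/mL perhaps giving a partial block.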